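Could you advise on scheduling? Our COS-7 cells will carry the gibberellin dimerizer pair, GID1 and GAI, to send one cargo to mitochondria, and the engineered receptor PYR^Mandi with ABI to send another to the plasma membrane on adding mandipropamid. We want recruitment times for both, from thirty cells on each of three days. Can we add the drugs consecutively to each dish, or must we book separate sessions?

With two switches in one cell, I ask whether either is merely a weakened responder to the other's trigger. Remnants can matter: bacteria with a reduced supply of the sugar that colicin N binds still respond almost fully to that antibacterial protein, possibly because enough remains.

PYR^Mandi does have such a remnant. It derives from an abscisic acid receptor, and responds weakly to 5 µM of that hormone's ester, ABA-AM, so people pairing it with the natural receptor PYL use about 200 nM.

Your second drug, though, is gibberellin. That system is unrelated, and it and the mandipropamid system are fully orthogonal. Add the drugs consecutively at your usual doses, time each cargo from its own addition, and keep your three days as the replicates.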